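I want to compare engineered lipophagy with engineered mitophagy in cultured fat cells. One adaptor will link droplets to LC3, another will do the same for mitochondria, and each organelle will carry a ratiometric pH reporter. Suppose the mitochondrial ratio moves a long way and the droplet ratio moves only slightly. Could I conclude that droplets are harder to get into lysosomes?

That comparison would not be enough. A small shift has three candidate explanations: lipid-containing lysosomes are less acidic, fewer droplets arrive, or cargo arrives and is expelled. Weaker acidity is probably at work, with the other two remaining possible. In HepG2 cells, tethering dims lysosomal acidity signals and drives triglyceride export, so look for both in your fat cells.

Image the reporter, neutral lipid and tagged LAMP1 separately in live cells, using an adaptor unable to bind LC3 as the control. Ask what share of fully LAMP1-enclosed droplets clear your cutoff. Any that fall short reached a lysosome without being counted. Then clamp at pH 4.5, purely to see whether their reporter still responds. If the misses are numerous, try enclosure as your delivery score.

Also assay triglyceride in cells and serum-free medium, and stain surface LAMP1 without permeabilizing. Induced mitophagy does not raise surface LAMP1, so your two arms may lose cargo unequally.

Describe both readouts as acidification, and hold off ranking delivery unless nearly all enclosed droplets register and export is negligible.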